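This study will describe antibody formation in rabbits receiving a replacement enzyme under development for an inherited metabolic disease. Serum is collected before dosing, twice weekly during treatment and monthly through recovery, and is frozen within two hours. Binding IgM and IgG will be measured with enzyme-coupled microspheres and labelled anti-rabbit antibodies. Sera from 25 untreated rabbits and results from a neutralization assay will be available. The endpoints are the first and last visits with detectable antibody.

Rationale. Both endpoints depend on weak samples. Active complement in untreated serum can reduce bead signals roughly two- to tenfold, shortening the apparent response while strong controls remain positive. Dilution may restore abundant IgG yet leave scarce IgM undetected. That estimate comes from limited mouse evidence, and results in other laboratories and species are mixed, so we will first check it in rabbits.

Paired comparison. Representative early, peak, late and negative sera will be split. One aliquot will be heated once at 56°C for 30 minutes before dilution, since longer or repeated heating may damage IgM. Both will be run together at 1:20, 1:40, 1:80 and 1:160 for each isotype. Interference will be suspected if heated divided by unheated median fluorescence clearly exceeds the same ratio in negatives, or if unheated signal increases with dilution.

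Cutoffs. Each combination of isotype, treatment and dilution will have its own cutoff, the mean plus three standard deviations of the 25 negative sera. Heating can raise cutoffs by up to about half, so borrowing unheated values would risk false positives.

Selection. We will adopt the condition that best separates weak positives from negatives, starting from heated serum at 1:20, and apply it to every visit. Heating will be omitted if it fails to improve separation or damages the antibodies.

Verification. Heated signals must decline steadily with dilution, and enzyme-free beads must remain near background. Because heating may also change epitope accessibility, we will add about 4 units of guinea pig complement per 240 µL of diluted heated sample. A fall toward the unheated value will implicate complement. Reheating should restore IgG, although IgM may not recover.

Reporting. Results below the cutoff will be recorded as not detected under these conditions. Negative neutralization will not overrule weak binding, because that assay can be less sensitive.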